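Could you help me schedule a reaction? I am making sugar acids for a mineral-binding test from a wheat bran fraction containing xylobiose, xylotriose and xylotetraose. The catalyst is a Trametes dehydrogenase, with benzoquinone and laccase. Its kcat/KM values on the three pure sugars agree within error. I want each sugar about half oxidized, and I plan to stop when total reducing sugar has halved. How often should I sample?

Run a pilot on the bran fraction itself, quantifying every sugar and its acid by chromatography at about 1, 3, 7 and 24 hours. Use your production conditions. Matching constants do not guarantee equal consumption in a mixture, so half conversion overall could conceal mostly oxidized xylotetraose and mostly untouched xylobiose. Evidence for that bias comes from one enzyme, so yours needs checking. From the fractions converted, f, calculate each pair's selectivity as ln(1 − fA)/ln(1 − fB). Only values near one will let a single stopping time serve all three.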